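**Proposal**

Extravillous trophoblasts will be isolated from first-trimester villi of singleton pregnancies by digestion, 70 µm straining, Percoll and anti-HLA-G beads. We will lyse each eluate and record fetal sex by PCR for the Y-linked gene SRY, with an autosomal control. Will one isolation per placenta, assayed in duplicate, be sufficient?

**Review**

Maternal carryover is the customary objection, but a minority of maternal cells will neither supply SRY nor conceal it.

More interesting is the reliance on one surface marker to define material analysed in bulk. That misleads when other populations are collected too and differ from the target in the property measured. This preparation can indeed contain multinucleated syncytiotrophoblast fragments that stain weakly for HLA-G. In expression work they inflate hormone transcripts and have to be separated by size under a microscope.

Here, however, the property is fetal sex. The fragments and the extravillous cells descend from the same conceptus, so any mixture gives the same call, and variation in that mixture between isolations is no reason for more replicates. One isolation per placenta is sufficient. Lyse the whole eluate as proposed, run the duplicates with the usual male, female and no-template controls, and score samples whose autosomal control amplifies.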